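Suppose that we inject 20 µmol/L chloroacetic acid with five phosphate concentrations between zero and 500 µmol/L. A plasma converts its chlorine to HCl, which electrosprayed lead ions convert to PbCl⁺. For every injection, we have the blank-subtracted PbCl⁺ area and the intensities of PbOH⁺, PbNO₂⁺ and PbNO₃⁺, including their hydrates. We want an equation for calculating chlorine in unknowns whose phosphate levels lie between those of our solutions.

Let the clean signal be kRC, where R is reagent ion abundance, C is chlorine concentration and k is a response constant.

Phosphoric acid leaves a fraction f of those ions intact. Counting only these survivors predicts a signal of kfRC. But the remainder become PbH₂PO₄⁺, which probably also ionizes HCl, given lead's preference for chloride. Aqueous formation constants are a useful guide to which metals share that preference.

Assume that total ion abundance is conserved, and give the converted ions a relative reactivity α. They contribute αk(1 − f)RC. Adding both contributions and dividing by kRC gives the relative response:

S ≈ f + α(1 − f).

Hence 1 − S ≈ (1 − α)(1 − f). With α around 0.7, reagent depletion is about triple the signal loss, and dividing by f overestimates chlorine by the factor S/f.

Plot measured 1 − S against 1 − f and fit a line through the origin, whose slope is 1 − α. Calculate S from each unknown's f, then divide its apparent concentration by S.

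This model is unvalidated, so refit it for each setup and matrix, and test it by spike recovery.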